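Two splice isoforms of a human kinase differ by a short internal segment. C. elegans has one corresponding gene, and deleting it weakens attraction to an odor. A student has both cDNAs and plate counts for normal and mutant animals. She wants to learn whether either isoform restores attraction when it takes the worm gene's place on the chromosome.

Begin with the index I = (A−B)/(A+B), where A and B count animals at the odor and control spots. Rescue is the difference between mean indices, I(human) − I(null).

That difference depends on both the amount of protein and its ability to work in worms. A value near zero can therefore reflect a shortfall in either. Sequencing establishes insertion and RT-PCR establishes transcription, so neither separates these explanations.

It follows that keeping the worm's promoter and 3′ UTR cannot guarantee a fair test. PTEN at daf-18 can appear null in that context, yet functions at single copy as native promoter, GFP::T2A, PTEN and unc-54 3′ UTR, followed by a retained selection cassette. Greater protein supply is a plausible reason, though unproven, and support extends to just this gene.

Since the responsible feature is unidentified, she should reproduce them all for each isoform, provided native UTR regulation is dispensable. Omitting the cDNA supplies her null. She should assay these with wild type on one day, accepting differences well above plate variation. If none appears, overexpression from an array in the relevant tissue tests whether supply was limiting.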